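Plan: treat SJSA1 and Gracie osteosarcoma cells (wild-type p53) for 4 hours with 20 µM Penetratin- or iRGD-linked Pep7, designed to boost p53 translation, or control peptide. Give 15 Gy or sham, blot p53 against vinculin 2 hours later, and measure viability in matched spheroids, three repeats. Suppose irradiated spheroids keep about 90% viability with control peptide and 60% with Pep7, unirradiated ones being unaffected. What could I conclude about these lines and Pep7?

With control peptide, 15 Gy costs the spheroids only about 10% of their viability, so both lines tolerate a large dose over the period of this assay despite having wild-type p53. With Pep7 the loss is about 40%. Since Pep7 alone does nothing measurable, independent effects would predict about 90% viability for the combination. The observed 60% is a third lower, which indicates an interaction with radiation, assuming the three repeats agree.

Could the delivery peptide be responsible? Cell-penetrating peptides such as Penetratin can disturb membranes, and 20 µM is a substantial concentration. General toxicity, however, should also lower viability in the unirradiated spheroids, and it does not. The irradiated controls also received peptide and stayed near 90%. Penetratin and iRGD enter cells by different routes, so seeing the effect with both points to their shared Pep7 cargo. Carrier toxicity does not account for this pattern.

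The dependence on radiation fits the design. In unstressed cells, MDM2 keeps p53 turning over rapidly, particularly in MDM2-amplified SJSA1, so extra translation may have little consequence. DNA damage stabilises and activates p53, allowing increased synthesis to strengthen the response. The blot at 2 hours is suitably timed to see this. More p53 relative to vinculin in irradiated Pep7 samples than in irradiated controls would support the intended mechanism, although showing that the viability loss requires p53 would take a knockdown or knockout. The readout describes spheroid viability at the time measured, so the percentages should be reported as such and not as clonogenic survival.

I could conclude that SJSA1 and Gracie spheroids are relatively radioresistant in this assay, and that Pep7 sensitises them to 15 Gy, reducing viability from about 90% to 60% without detectable toxicity of its own. That is consistent with Pep7 strengthening an otherwise weak p53 response to radiation.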